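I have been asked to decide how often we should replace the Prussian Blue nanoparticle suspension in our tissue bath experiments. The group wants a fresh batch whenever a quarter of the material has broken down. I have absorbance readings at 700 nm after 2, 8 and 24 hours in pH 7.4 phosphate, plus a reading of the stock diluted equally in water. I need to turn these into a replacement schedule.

First I need a new 100% reference: stock mixed into that same phosphate buffer and read within a minute. Going from water to pH 7.4 blue-shifts the band and lowers it by roughly a fifth in seconds. That change is reversible and is not breakdown, yet against water it would use up most of our allowance, and we would discard good suspensions. Its size depends on the formulation, so I will rerun the series, subtract buffer blanks, and schedule replacement when 100 × A(buffer, t) / A(buffer, time zero) at 700 nm reaches 75.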